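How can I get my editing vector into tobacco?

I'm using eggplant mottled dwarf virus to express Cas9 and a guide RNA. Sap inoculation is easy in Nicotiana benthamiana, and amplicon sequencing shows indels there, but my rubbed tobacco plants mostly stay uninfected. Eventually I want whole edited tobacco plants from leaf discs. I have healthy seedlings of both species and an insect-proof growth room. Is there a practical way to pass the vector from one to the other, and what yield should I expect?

Best answer: Graft them, with tobacco underneath. Wedge an N. benthamiana shoot into a decapitated tobacco stem, keeping some tobacco leaves and buds. Allow seven days of healing before rubbing sap onto the scion, and later harvest symptomatic tobacco side-shoot leaves. Source-sink logic suggests putting tobacco on top, yet that gives only around a third as much editing, probably through less extensive infection. Support for this is thin, so confirm by sequencing. Plan on an edited-plant fraction about half your leaf indel frequency, as regeneration seems to favor uninfected cells.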